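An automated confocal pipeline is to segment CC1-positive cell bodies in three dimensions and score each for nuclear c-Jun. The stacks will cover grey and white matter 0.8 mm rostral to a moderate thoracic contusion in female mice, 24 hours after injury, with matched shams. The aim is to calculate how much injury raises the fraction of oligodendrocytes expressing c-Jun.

A quick pooled result could credit oligodendrocytes with a response that belongs to neurons. At this time and place, grey matter neurons give a CC1 signal, and the software will segment them too.

Let the mask contain O oligodendrocytes and N neurons, with c-Jun-positive fractions p and q. The measured fraction is

F = (Op + Nq) / (O + N).

Its error is therefore

F − p = N(q − p) / (O + N).

In shams, neurons are unstained, so N is effectively zero and F equals p. The same holds in white matter, which has almost no neuronal bodies. In injured grey matter, N grows, so F rises whenever q exceeds p, even if oligodendrocytes have not changed. Tuning the pipeline on shams cannot expose this. The procedure follows from needing N near zero.

1. Segment grey and white matter separately. Use CC1 in white matter, with an injured no-primary control. This restriction is working practice, though it has not been weighed against alternatives, and it says nothing about grey matter.
2. Look for N directly by co-staining injured and sham sections with CC1 and a non-mouse NeuN antibody. Inspect large bodies with pale nuclei too, since injury can weaken NeuN.
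3. Omit only CC1 on adjacent sections, holding secondaries and acquisition settings constant. Accept a CC1-only grey matter mask only if neurons are negative, small glia are distinct and this control is blank.
4. Where neurons stain, require a SOX10-positive nucleus inside each object, again with a non-mouse antibody. In principle this removes N whatever produces the signal.
5. If signal persists without CC1, call double-positive objects lineage cells, because SOX10 also labels precursors. Exclude autofluorescence, try a mouse IgG block and repeat the check.

Calculate F for each region from cells whose identity holds up, and export the remainder as unresolved and possibly neuronal.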